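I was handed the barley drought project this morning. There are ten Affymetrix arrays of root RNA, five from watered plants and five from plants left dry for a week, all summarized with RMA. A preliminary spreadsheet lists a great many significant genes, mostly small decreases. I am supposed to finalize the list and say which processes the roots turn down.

Those small, one-sided changes make me want to check the matrix first. RMA can leave intensity-dependent skew, especially with lopsided regulation, and that could explain most of this spreadsheet.

I'll plot the difference of the log2 group means (M) against their average (A), then each array against a reference r, the per-probe-set mean trimmed 25% at each end. If the lowess trends lie on zero, I can proceed.

If they bend, I need unchanged genes to fit against, since fitting everything might erase real drought repression. I'll drop the controls, leaving N rows, rank within arrays, and discard the (N − 5000)/4 rows with the highest rank variance across all ten. Four rounds leave one shared set of 5,000. I must re-rank each round, because responsive genes displace stable ones.

For each array x, I'll fit lowess (span 0.25) to x − r against (x + r)/2 on that set, then subtract the interpolated curve from every probe set.

Once the plots flatten and replicate variance falls, I'll retest and compare lists. Vanished hits will be doubtful, though not disproved.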